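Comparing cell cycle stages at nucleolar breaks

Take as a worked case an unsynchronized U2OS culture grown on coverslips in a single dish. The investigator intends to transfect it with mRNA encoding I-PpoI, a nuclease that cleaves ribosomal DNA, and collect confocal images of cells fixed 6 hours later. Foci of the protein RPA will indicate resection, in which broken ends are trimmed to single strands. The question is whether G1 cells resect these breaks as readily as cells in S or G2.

The natural first attempt is to fix every coverslip together, once foci have had ample time to develop. However, in U2OS cells transfected with I-PpoI mRNA, resection is largely restricted to S/G2 only at first. The restriction holds for 2 hours, and G1 cells begin to show resection by about 4 hours, a change that is stronger still in RPE-1 cells. A 6-hour sample can therefore blur the very difference being sought.

The essential step is to remove and fix some coverslips at 2 hours, leaving the rest of the same transfection until 6. A parallel dish receives catalytically inactive nuclease and is sampled at the same times.

Stain every coverslip for RPA2, for the damage marker γH2AX, and for Cyclin A, which identifies S/G2 cells. Score γH2AX and RPA within and around nucleoli, the location of ribosomal DNA. For each time, calculate RPA foci per damaged cell in the Cyclin A-positive and Cyclin A-negative groups, and judge each against its own background in the inactive control.

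Four outcomes are possible.

1. When damage is missing from either group, or RPA from both, improve transfection or sample slightly later.
2. When the groups differ early and converge late, use the 2-hour comparison.
3. When the difference lasts, the 6-hour sample is adequate for this system.
4. When the groups are equally positive at 2 hours, examine 1 hour before rejecting an effect of stage.

Then verify the readout. Following I-PpoI cleavage, RPA foci fall sharply on depletion of the resection factor CtIP, and foci of RPA2 phosphorylated at Ser4/Ser8 fall sharply with Mirin, an inhibitor of the nuclease MRE11. The same response cannot be taken for granted in late G1 foci, so include them in these tests.

In the final figure, lead with the early comparison and show late G1 signal in a separate panel.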